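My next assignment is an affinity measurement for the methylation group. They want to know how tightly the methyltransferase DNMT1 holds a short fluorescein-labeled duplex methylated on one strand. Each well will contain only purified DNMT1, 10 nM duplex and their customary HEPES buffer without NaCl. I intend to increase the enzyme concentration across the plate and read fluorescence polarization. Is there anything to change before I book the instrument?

Low salt causes trouble when GST with three MBD1 methyl-binding domains is the detector. On short DNA without competitor, its polarization signal barely distinguishes methylation at 150 mM NaCl but does so well at 300–400 mM. Outcomes vary by lab, so I'd compare salts if I were using it.

My wells contain no such detector. DNMT1's own binding is the signal I want, and high salt would remove it. I'll keep the NaCl-free buffer, run the titration with the usual probe-only baseline, and fit the dissociation constant.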